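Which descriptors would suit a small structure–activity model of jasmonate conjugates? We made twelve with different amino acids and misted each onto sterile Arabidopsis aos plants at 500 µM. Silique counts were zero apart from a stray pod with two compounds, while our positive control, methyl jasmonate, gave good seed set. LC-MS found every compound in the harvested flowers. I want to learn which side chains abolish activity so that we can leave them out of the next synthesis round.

Your only positive control is a volatile ester, which cannot vouch for conjugate delivery. Sprayed JA-Ile essentially fails to rescue aos, so this screen would probably discard the natural hormone too. Finding compounds in whole flowers does not show that they reached responsive anthers.

Treat all twelve activities as unknown, including those behind the stray pods. Find an application method with which JA-Ile repeatedly restores seed set, then rerun the panel that way. Alternatively, try COI1 binding with several JAZ proteins, checking that JA-Ile responds. Fit the model only to those new measurements.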